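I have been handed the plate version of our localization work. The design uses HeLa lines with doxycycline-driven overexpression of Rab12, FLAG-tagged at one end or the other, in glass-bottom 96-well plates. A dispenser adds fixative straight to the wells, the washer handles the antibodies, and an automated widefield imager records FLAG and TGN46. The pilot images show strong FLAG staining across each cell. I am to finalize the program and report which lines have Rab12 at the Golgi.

The step I need to change is the first dispense. Overexpression leaves plenty of Rab12 in the cytosol, and immediate fixation locks it there. Its fluorescence can swamp the Golgi whichever end carries FLAG, especially with widefield optics collecting light from above and below. I could end up calling every line negative. Later detergent washes will not release crosslinked protein, so the cytosol has to leave before the fixative arrives.

I will use digitonin, which preferentially perforates the cholesterol-rich cell surface. My base buffer will be 20 mM HEPES at pH 7.2 with 110 mM potassium acetate and 2 mM magnesium acetate, chilled alongside a fivefold concentrate.

About a day after induction, the program should rinse the living cells twice with base buffer, dispensing slowly against the wall. Next comes 40 µg/mL digitonin in that buffer for 5 minutes, with the plate on ice. One base rinse, 5 minutes in concentrate and another base rinse follow. Only then do I dispense 4% paraformaldehyde for 15 minutes. After PBS washes, I block for 30 minutes in PBS with 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine, and stain both targets.

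These conditions rest on qualitative coverslip images, and not every lab finds that they work, so I need a test plate. It will include unextracted wells, parental cells for FLAG background, and soluble GFP wells. Lingering cytoplasmic GFP means I need longer or stronger digitonin treatment. Bare patches or misshapen TGN46 mean I should ease off. If FLAG disappears altogether, I will substitute base buffer for the concentrate, which may be stripping it.

My report will identify lines with Golgi signal that survives extraction. I cannot turn those intensities into the percentage bound in a live cell.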